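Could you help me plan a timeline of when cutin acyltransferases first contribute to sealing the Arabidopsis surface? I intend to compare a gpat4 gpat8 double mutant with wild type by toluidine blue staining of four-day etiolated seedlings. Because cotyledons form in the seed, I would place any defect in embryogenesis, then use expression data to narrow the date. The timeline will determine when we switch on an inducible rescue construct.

Anchor the timeline with dissected embryos before scheduling any induction. Seedling leakage cannot date a defect, because cutin-biosynthesis mutants include at least one whose etiolated cotyledons leak although its fully expanded, immature embryos stain close to wild type. Expression data won't show when permeability changes either.

Label flowers as they open, and collect full-sized, immature embryos of your mutant, wild type and leaky ale1-4. Compare intact embryos at the same stage, since wild-type uptake begins a noticeable decline at mid torpedo and keeps decreasing. Use a one-minute bath of 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, with five rinses. When wild type is clear and ale1-4 blue, score about 30 of each.

If your mutant's embryos leak, work backwards through earlier stages, each with its own wild-type comparison. Otherwise, lengthen the stain on fresh embryos of both genotypes to look for a subtle defect.

A leak confined to seedlings dates only its detection. The enzymes might act mainly after germination, or expansion might strain an already weak cuticle; neither explanation is established. In that event, report later-detectable leakage and test induction separately during seed development and after germination.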